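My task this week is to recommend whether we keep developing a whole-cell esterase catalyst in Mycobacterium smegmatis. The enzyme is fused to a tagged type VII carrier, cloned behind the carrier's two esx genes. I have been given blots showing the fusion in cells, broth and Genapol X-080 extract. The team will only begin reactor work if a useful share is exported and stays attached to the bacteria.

My recommendation hinges on what I count as background in that extract. If I use a secretion motif mutant, release could stop while the detergent band stays at full strength. I would calculate almost no attached enzyme and might cancel a workable catalyst.

I will therefore request a plasmid with the esx pair cut out, retaining the promoter, ribosome-binding site and whole tagged fusion with its normal motif. That change can eliminate both external signals. Support for it is modest, and my fusion could behave differently.

To find out, I will blot cells, broth, extract and stripped pellet from both strains, with a lysis marker and a resident surface protein confirming intact cells and working export and extraction. I need ample fusion in the deletion's cells, without requiring a surplus, and none in its broth or extract. Lingering signal would send me to a secretion system mutant, since chromosomal Esx partners, pair-independent export or nonspecific extraction could be responsible.

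Only with a validated baseline and immunostaining of intact cells will I advise on reactor work.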